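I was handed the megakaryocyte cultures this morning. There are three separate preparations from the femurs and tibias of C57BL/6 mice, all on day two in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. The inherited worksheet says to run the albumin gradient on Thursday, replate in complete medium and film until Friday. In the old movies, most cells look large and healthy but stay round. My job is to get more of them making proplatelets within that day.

Each positive in those movies is a cell that grew through endomitosis and then extended, almost certainly during G1. Fresh serum encourages further cycling, so the worksheet probably works against me. Withdrawal seems to hold cells in G1, although doing it today could cost ploidy.

I'll therefore leave them until Thursday, wash the gradient fraction gently without serum, and put it straight into warm, serum-free DMEM. Hirudin can go too, since starved marrow cells manage without their usual supplement. I'll match thrombopoietin between conditions.

Can I trust this? It rests on one group's work, and other labs have had mixed outcomes, so half of each of my three preparations will stay in complete medium. From hourly frames over 24 hours, I'll calculate 100 × proplatelet-bearing megakaryocytes / all megakaryocytes.

Losing round cells would flatter that number, so I need viability and absolute counts, plus tubulin staining of the beaded extensions. Spare wells should show stronger cyclin D1 at three hours and more centrosome clustering by pericentrin at four. I won't expect Ki67 to vanish.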